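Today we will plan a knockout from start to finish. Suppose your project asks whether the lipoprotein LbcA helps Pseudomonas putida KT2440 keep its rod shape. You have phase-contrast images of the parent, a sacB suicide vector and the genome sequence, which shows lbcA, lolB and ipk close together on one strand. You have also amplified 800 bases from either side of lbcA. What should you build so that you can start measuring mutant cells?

The two genes behind the target are what catch a geneticist's eye. LolB inserts lipoproteins into the outer membrane, Ipk helps make isoprenoid precursors, and you should treat both as essential. Whatever you build must keep them expressed.

You might trust an in-frame deletion to do that. It preserves translational coupling, but it can also remove an internal promoter or destabilize the message, even if you leave a few dozen codons. Your mutants then die, your plates show only wild type, and you blame the wrong gene.

So begin by looking up the locus in relatives. In P. aeruginosa, this gene resists in-frame deletion but can be replaced by a gentamicin cassette, provided it faces the same way as the operon. Let that outweigh your preference for unmarked strains.

Next, place aacC1 between your arms, pointing toward lolB. Include its own promoter and make sure no terminator follows it, which rules out omega interposons. Keep the ribosome-binding site and start codon of lolB, including any bases shared with lbcA.

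Select integrants, then plate on sucrose with gentamicin so that wild-type revertants cannot grow. Single crossovers resist gentamicin too, so confirm that the vector is gone and that no intact lbcA remains. Then leave the cassette where it is. Excising it would remove a promoter your cells may now need.

How sure are we? The precedent is qualitative and covers one strain. Rescue by the promoter is an untested explanation, and applying it to P. putida is an inference. Compare lolB and ipk transcripts with the parent yourself, since they could be high or low. If no mutant appears, supply both genes from another site before calling lbcA essential.

Finally, put lbcA alone back in trans. Altered LolB levels could also change shape, so credit LbcA only with the defects that it reverses.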